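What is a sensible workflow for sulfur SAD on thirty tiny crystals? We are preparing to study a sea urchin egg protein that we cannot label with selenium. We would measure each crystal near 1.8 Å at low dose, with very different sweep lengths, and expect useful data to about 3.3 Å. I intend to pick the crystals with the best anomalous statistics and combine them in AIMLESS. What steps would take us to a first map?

Data like yours are built up from many noisy measurements of very small differences between Friedel mates. Sulfur scatters anomalously only weakly, and a tiny crystal tolerates little dose, so the signal often becomes visible only after many crystals are pooled. An individual correlation near zero is thus a poor reason to reject one.

The pooling program can decide the outcome. With Ric-8A, a largely default AIMLESS merge shows no usable signal and gives almost no correct sites, but phenix.scale_and_merge gives around nine-tenths of them from the same input. The reason is unsettled. The advantage is established for that protein with little radiation damage, so start here and let steps 3 to 6 show whether it works for yours.

1. Export unmerged intensities from all thirty crystals with consistent indexing.
2. Merge them all with phenix.scale_and_merge, keeping Friedel mates separate. Change minimum_datafile_fraction from 0.30 to 0.05 to keep short sweeps. Prefer a subset only if it proves clearly better.
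3. Examine the half-set anomalous correlation, and find in SHELXC where d″/σ falls to about 1.3–1.4.
4. Run SHELXD to that resolution for as many as 10,000 trials.
5. Look for a separate cluster of high scores when CCall is plotted against CCweak.
6. Confirm the best solution by density modification, testing both hands. This gives your first map.

If the signal looks good and the search fails, try PRASA or phenix.autosol before giving up on the merge.

Some merges really are too weak. Ric-8A fails with multiplicity and I/σ both around 60–70, and solves from roughly 250 and 125 respectively, using Phenix's figures with Friedel mates separate. Those are only guides, since crystal quality varies along with them. If your complete Phenix merge still has little signal, go back for long, low-dose helical sweeps on the best crystals.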